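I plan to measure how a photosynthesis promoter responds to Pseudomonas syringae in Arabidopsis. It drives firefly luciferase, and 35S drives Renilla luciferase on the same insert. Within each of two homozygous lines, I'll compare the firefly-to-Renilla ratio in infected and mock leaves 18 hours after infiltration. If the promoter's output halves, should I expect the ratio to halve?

Insertion position is the usual worry, but each of your comparisons stays within one line, so both treatments share it. What concerns me is that your yardstick goes through the treatment too. A ratio tracks its numerator only while its denominator stays put, and a reference made by living cells can shift when those cells are stressed.

Here the denominator depends on 35S, whose output may fall, stay level or rise within about a day of infiltration. Results differ between labs for unknown reasons, so I can't predict yours. If Renilla also halves, the ratio will be flat and you'll miss the response. If Renilla rises, you'll exaggerate the repression.

Test the reference before trusting the ratio. Harvest an untreated baseline, then infected and mock leaves at 18 hours, from both lines and wild type. In the tissue used for luminescence, measure Renilla transcript and protein against references shown to be stable during infection, which rules out relying on another 35S reporter. Divide the infected level by the mock level. A value near one supports your ratio at that hour. Otherwise, normalise firefly to a validated reference, and if both reporters drop, don't assume the effect is specific to your promoter.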